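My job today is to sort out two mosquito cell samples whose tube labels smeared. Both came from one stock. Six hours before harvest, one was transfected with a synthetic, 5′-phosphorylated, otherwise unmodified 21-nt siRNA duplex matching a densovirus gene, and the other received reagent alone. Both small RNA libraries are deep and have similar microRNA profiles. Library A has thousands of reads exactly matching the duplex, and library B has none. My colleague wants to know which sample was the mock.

Does the zero in B mean what it seems to? Missing densoviral reads mislead when someone uses them to rule out infection, because cells can harbor the virus without converting its RNA into short pieces. That question would need PCR on the stock.

Here, though, the thing I'm looking for was already 21 nucleotides long when it went into the well. The cells didn't have to manufacture it, and its ends are suitable for adapter ligation. Library A shows that this preparation captures it, and B's microRNAs show that B was sampled comparably. Had the duplex been added to B, I would expect to see it.

So the ordinary comparison is enough. I'll count exact matches to each strand, divide by the total mapped reads in each library, and multiply by one million. I'll put those values in the sample sheet with a note about the smeared labels, assigning A as transfected and B as mock. No further bench work is needed, and my colleague can carry on with the analysis.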